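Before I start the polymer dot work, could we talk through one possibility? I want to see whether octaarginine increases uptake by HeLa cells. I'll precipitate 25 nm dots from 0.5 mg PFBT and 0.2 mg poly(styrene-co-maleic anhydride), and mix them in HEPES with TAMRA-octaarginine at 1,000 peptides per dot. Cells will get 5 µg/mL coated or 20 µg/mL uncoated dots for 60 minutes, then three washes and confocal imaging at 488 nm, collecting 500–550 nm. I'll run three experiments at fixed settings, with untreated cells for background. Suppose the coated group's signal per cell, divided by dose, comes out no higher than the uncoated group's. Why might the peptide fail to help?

Your channel measures PFBT's green emission, which tracks uptake only if coated and uncoated dots are equally bright. The peptide's charge is unlikely to shift PFBT's broad spectrum enough to matter, since most polymer is buried inside the particle.

TAMRA is a much bigger concern because it absorbs where PFBT emits. A 25 nm dot has roughly 2,000 nm² of surface, so full binding gives one acceptor per 2 nm². Energy transfer works over about 5 nm, and excitations migrate through the polymer, so even partial coating could quench most green emission. Any TAMRA emission, near 580 nm, falls outside your window. If brightness dropped tenfold, tenfold better uptake would look like no improvement. If the peptide did nothing, coated cells should look substantially dimmer per dose. Dividing by dose also assumes linear uptake, though that error is probably smaller.

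The peptide may therefore be working, with TAMRA quenching hiding the gain. Compare emission spectra of coated and uncoated dots at equal concentration under 488 nm excitation, looking for lost green emission. Then repeat with unlabelled octaarginine at matched doses, confirming equal brightness and counting only internal signal. A cuvette correction alone is unreliable because the peptide may detach or be degraded inside cells.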